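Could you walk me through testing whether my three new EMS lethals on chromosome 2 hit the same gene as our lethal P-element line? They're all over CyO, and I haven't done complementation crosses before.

Cross each EMS line to the P line and look for straight-winged offspring. These carry both lethal chromosomes, so if they're missing, the mutations fail to complement and probably hit the same gene.

For each cross, put about five virgin P/CyO females with three to five EMS/CyO males, in duplicate at 25°C. Collect virgins within eight hours of clearing the vials. Flip the parents every three days and remove them before offspring emerge around day ten. Cross the EMS lines to each other too, and check that each parent stock gives only Curly adults.

Score at least 100 offspring per cross, counting through day 18 to catch slow developers. CyO homozygotes die, so complementation gives about two Curly flies to one straight. No straight wings means failure to complement, while a few, especially if sickly, suggest a weak allele. Stay at 25°C, because Curly is harder to score in flies raised cool, and let the wings expand before judging them.

The main catch is that the P chromosome could carry an unrelated lethal. Confirm any hits against a deficiency uncovering the insertion or an independent allele of that gene. Showing that precise excision restores viability also ties the lethality to the insertion. If two EMS lines complement each other but both fail over the P, they may still be alleles showing intragenic complementation.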